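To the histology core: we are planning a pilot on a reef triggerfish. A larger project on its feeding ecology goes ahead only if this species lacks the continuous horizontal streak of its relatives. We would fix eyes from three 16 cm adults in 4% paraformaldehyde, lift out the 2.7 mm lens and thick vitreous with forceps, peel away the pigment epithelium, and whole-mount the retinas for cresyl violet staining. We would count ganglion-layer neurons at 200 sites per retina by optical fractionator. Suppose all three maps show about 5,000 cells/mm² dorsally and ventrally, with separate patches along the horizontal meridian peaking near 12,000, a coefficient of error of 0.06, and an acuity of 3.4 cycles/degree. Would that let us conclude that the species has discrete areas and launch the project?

Your decision rests on the low counts between the patches, so I would start with what a low count means. Cresyl violet shows you neurons that are still attached and that the stain has reached. A real gap, a strip of lost tissue and a strip of unstained tissue can all give the same number.

Could the sampling invent gaps? A 2.7 mm lens suggests a retina of roughly 75 mm², assuming typical fish proportions, so your sites would lie about 0.6 mm apart. That could clip a very narrow streak, but is unlikely to break up a broad one alike in three fish. Displaced amacrine cells would be counted too and could dilute the contrast, though a fairly even background would not cut a ridge into pieces. Peeling the pigment epithelium mainly endangers the photoreceptors, on the opposite face.

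The vitreous is harder to dismiss. It is thick, it lies against the very layer you are counting, and you are removing it with forceps after fixation. Where it stays, it can impede staining, and where it pulls away, it can take ganglion cells with it. Either could turn a continuous streak into islands. I cannot say that this will happen, but it would produce exactly the result that launches your project.

Your supporting numbers do not exclude it. The coefficient of error describes sampling precision for the total count, and the acuity is calculated from the peak density, so neither tests the gaps. Three matching maps could reflect the same dissection acting on the same anatomy.

So no, I am fairly confident those maps alone would not justify launching. Map one eye per fish, loosening the vitreous with hyaluronidase before lifting it, and serially section the other with its vitreous in place, counting across the horizontal meridian. Launch only if the same gaps appear in those undisturbed sections.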